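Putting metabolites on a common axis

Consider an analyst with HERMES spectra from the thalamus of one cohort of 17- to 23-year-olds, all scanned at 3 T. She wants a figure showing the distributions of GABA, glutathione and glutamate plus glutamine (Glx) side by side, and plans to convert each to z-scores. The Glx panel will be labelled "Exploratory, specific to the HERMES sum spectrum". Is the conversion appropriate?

It is. Trouble arises when HERMES Glx stands in for short-echo-time PRESS Glx. In young people at 3 T, the two do not reliably rank individuals alike, and rescaling cannot repair that. Labs differ in their results, so anyone substituting should check the rank correlation in their own same-voxel paired scans.

This panel, however, is labelled exploratory and specific to HERMES. Standardising merely changes its units and claims no equivalence with PRESS. The analyst should subtract the cohort mean from each value, divide by the cohort standard deviation, and draw the figure as planned.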